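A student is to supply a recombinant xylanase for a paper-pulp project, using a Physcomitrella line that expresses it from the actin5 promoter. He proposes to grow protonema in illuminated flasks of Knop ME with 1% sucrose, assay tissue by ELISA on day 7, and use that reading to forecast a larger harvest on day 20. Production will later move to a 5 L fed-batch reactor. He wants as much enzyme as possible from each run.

Question 1. Why might his forecast fail, and what should he change first?

The forecast assumes that product per gram holds steady as the moss grows. In at least one actin5 line, it does not do so on sucrose. Lit cultures adapted to that sugar keep pace with sugar-free cultures at one week, but their product is undetectable by two to three weeks. With 1% glucose, the same line has over 90% less product per gram at two weeks than without sugar, and no measurable growth advantage. Nobody knows why. He should allow for the same behaviour in his line by growing it in the light in Knop ME without sugar.

Question 2. What would justify putting sucrose back?

He would need to show that it helps his own line at his own harvest time. He should inoculate six flasks from one culture, give three of them sucrose, and keep all six under the same lamps. On day 20, he multiplies product per gram by harvested grams for each flask. If sucrose gives an equal or smaller total, it stays out. If it gives a larger total, he passages the moss in sucrose once more and keeps the sugar only if the gain remains.

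Question 3. How should he try to increase the reactor's output?

He should add the auxin NAA to 10 µM on day 3, with an untreated run for comparison. In a responsive actin5 line, this gives about twice the total product, even though peak biomass is some 40% lower and browning can come sooner. Delaying until day 5 or 7 forfeits most of the benefit in fed-batch. Reactor product crests around days 7 to 9 with or without NAA, so day 20 would be too late. His plan should be a lit, sugar-free run with NAA on day 3, harvested at the ELISA peak.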